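Anyone sequencing sorted mouse white blood cells would expect a well with one nucleus to hold one cell. Nevertheless, many wells carry haemoglobin messages, probably from red cells that have no nucleus and slip in alongside. The combined profile still passes quality control.

Someone imaging protein recruitment to mitochondria might equally expect spot numbers to track protein amounts. Yet certain cells collect everything into one or two blobs, which inhibitors dim without abolishing. Both methods register a package without resolving its contents.

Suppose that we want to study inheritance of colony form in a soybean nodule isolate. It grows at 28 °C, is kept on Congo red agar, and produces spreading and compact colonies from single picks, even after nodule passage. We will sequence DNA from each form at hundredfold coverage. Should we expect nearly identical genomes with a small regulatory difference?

That expectation equates one package with one occupant, and where occupants stay together, differences between them look like variation within one. The colony stands where the well or blob did. It may contain two organisms, so we could obtain mixed or unrelated genomes and hunt for a switch that doesn't exist.

Neither outcome can yet be predicted. Persistence doesn't favour dimorphism, since distinct bacteria can inhabit one nodule and stay together on streak plates, probably in clumps. Before sequencing, vortex a colony for five minutes at the highest setting in buffer with sodium deoxycholate, weak enough for both types to live. Grow dilution plates for a week or more, then test whether each form breeds true and compare fingerprints. Pursue a switch only if the forms match genetically, especially if dispersed cells still produce both.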